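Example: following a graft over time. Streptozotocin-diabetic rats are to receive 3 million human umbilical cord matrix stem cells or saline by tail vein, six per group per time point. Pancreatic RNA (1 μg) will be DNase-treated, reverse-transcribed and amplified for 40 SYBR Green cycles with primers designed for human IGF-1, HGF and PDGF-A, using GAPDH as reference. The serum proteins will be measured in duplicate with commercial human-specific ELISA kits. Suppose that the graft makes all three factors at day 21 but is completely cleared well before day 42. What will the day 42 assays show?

Human transcripts disappear with the cells that make them, and these growth factors leave the circulation within minutes to hours, so nothing produced at day 21 will linger until day 42. Primers designed for human sequences might amplify the similar rat transcripts over 40 cycles, but the saline samples would reveal that background, and melt curves or sequencing would identify it as something other than graft product. GAPDH will amplify normally, provided its primers recognise rat.

At day 42, the treated rats will therefore show no genuine human IGF-1, HGF or PDGF-A transcripts, and their serum ELISA readings will be at background, like those of the saline controls.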